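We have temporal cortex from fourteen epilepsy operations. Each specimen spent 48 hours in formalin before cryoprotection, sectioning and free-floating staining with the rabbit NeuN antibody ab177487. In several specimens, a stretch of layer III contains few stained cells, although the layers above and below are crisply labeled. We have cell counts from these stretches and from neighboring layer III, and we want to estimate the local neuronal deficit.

A neuron enters the count only if it is both present and detected. Observed density is therefore D = pN, where N is true density and p is the probability of detection. For a sparse stretch and its neighbor, D₁/D₂ = (p₁/p₂)(N₁/N₂).

Years in formalin can push p toward zero, depending on the antibody. With ab177487, this can happen by about five years, whereas ab104224 can remain usable for about twenty. Laboratories differ on such effects, so check detection in your own material.

These specimens were fixed for only 48 hours, and the crisp surrounding layers supply that check. Storage gives no reason to change antibodies or to expect different values of p. Setting p₁ = p₂ leaves the usual estimate:

Fractional deficit = 1 − D₁/D₂.

Calculate this for each patient, using identical counting rules in both areas, and then summarize across patients. Examine an adjacent cresyl violet section as you normally would, since injured neurons can lose NeuN. If neuronal cell bodies are also scarce there, report local neuronal depletion.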